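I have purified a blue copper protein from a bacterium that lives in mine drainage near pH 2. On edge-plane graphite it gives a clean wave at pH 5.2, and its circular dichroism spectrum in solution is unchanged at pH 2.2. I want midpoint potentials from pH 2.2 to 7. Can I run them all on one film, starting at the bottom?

A film's wave comes from molecules touching the electrode, where even their native acidity can inactivate them permanently, apparently by altering their structure. Your solution spectrum cannot exclude this, and how often it happens is unknown.

Measure the mild values first. Descend in small increments, with a new film for each, always returning to pH 5.2. Divide the final baseline-subtracted peak area by the starting area, and compare with a film handled identically at 5.2 throughout. Stop where recovery falls short of that control, and assign no midpoint to a collapsed wave.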